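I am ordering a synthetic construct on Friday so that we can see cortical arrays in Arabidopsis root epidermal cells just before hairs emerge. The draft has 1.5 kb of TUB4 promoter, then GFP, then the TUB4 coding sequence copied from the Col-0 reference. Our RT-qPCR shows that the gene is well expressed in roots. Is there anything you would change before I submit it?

Filament images arise when tagged tubulin enters the polymer, while unincorporated protein adds haze. Your wild-type fusion will label shoots but remain largely cytosolic in roots, despite being expressed there. Change Thr166 to alanine in the order, counting from tubulin's first methionine, because this strongly improves root incorporation. Keep your promoter, since 35S-driven GFP-TUB4 harms seedlings. Screen about ten lines for sharp filaments in those epidermal cells. No growth defects are reported for this design, but the evidence is qualitative, so compare elongation, skewing and twisting with Col-0.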